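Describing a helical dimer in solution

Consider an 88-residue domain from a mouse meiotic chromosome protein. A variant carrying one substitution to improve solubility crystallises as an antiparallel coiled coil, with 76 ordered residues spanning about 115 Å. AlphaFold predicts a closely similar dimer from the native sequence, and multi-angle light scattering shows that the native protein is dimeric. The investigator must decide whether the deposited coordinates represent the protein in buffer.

The decision requires two dimensions, length and thickness. A pair of helical hairpins has exactly the mass of an extended dimer, and near-equal packing energies allow prediction and crystal growth to converge on a form that is rare in solution.

Begin by determining the masses of native and variant proteins over a tenfold span of concentration, since a substitution can alter oligomerisation. Then acquire size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) data where the native dimer predominates.

Length is the maximum dimension of the distance distribution, P(r). The cross-sectional radius Rc follows from regressing ln(qI) on q², where I is intensity at scattering vector q: Rc² is minus twice the slope. Restrict the regression to linear data with qRc below about 1.3.

| Architecture | Expected length | Empirical Rc |
|---|---|---|
| Two extended helices | 115–130 Å | 8–9 Å |
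| Two hairpins | About 65 Å | 10–14 Å |

Restore the twelve missing residues before fitting either model to the full profile. Accept a fit only if it also reproduces mass and both dimensions. Evidence that crystal and prediction can mislead together in this way comes from one protein, so its frequency is unknown and each case needs its own measurement.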